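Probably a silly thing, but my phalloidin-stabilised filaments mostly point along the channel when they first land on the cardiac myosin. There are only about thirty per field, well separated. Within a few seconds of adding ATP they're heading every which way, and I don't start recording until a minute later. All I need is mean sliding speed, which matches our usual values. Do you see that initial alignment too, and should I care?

That alignment is normal, and you don't need to worry about it for mean sliding speed. Flow through the channel lines the filaments up as you load and rinse, and without ATP the myosin holds them in rigor just as they landed. Once they start sliding, their leading ends wander from one motor to the next and they soon lose their original direction.

At thirty well separated filaments per field, they are too sparse to keep each other aligned. Yours randomise within seconds, you record a minute later, and the speeds match your usual values, so carry on as you are.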